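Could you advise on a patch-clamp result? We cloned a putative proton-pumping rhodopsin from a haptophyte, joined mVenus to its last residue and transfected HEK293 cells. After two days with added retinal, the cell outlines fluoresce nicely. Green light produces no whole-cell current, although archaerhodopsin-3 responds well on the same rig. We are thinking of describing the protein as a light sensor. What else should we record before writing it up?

Call its activity undetermined for now. A fluorescent protein attached directly to the C terminus can abolish the current of a working rhodopsin, and so can a small epitope. Bright outlines tell you where the fusion is, but they cannot tell you whether it pumps. Simply deleting mVenus may also fail, because too little protein may reach the surface.

1. Make an untagged version ending at the native C terminus. Identify transfected cells with a marker on a separate plasmid.
2. Make a version that addresses both delivery and the tag junction. Trim any predicted N-terminal targeting peptide, then assemble, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, your trimmed candidate, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.
3. Transfect both alongside your original fusion and archaerhodopsin-3, using the same cell passage and retinal supplement. Record light responses from −120 to +30 mV. This comparison matters most.
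4. If deleting only the tag restores current, the tag is implicated. If adding the leader raises both surface fluorescence and current, delivery was probably limiting.
5. Check that any current survives replacing sodium with N-methyl-D-glucamine and chloride with aspartate. Across external pH values of roughly 5.6–8.8, it should remain outward, weakening with acidity and negative voltage. Reversal suggests a channel, so resequence the clone, especially the conserved helix III arginine, where one substitution can create a proton channel.
6. If everything stays silent, seek an independent assay with untagged protein.

This design rests on essentially one protein in oocytes, and many rhodopsins tolerate direct fusions. Your parallel transfections will show whether it helps yours.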